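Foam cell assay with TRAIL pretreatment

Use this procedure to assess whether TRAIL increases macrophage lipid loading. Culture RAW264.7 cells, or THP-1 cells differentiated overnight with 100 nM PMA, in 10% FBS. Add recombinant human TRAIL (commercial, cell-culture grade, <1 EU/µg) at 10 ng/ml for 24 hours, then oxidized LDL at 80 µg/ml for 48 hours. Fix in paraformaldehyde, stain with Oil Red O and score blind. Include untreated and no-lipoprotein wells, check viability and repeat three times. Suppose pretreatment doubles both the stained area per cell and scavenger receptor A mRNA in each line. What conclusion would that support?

Macrophages take up oxidized LDL through scavenger receptors, including scavenger receptor A, and store the cholesterol as esters in lipid droplets. Oil Red O stains these neutral lipids, so stained area per cell reports net loading, the balance of uptake, storage and efflux. The no-lipoprotein wells show how much staining arises without added substrate, and the viability check guards against selection of a surviving subpopulation by TRAIL.

Endotoxin in a recombinant protein can also promote macrophage lipid loading, but the dose here is too small to be a credible cause. At 10 ng/ml, a preparation containing less than 1 EU/µg adds less than 0.01 EU/ml, or roughly 1 pg/ml of lipopolysaccharide. This is far below the ng/ml concentrations typically used to drive foam cell formation, and no more than ordinary serum may contribute to every well.

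With viability preserved and little staining in the no-lipoprotein wells, the result supports the conclusion that TRAIL pretreatment increases lipid accumulation from oxidized LDL and raises scavenger receptor A expression in both a mouse and a human macrophage model. Report a twofold increase in stained area per cell and in receptor mRNA relative to oxidized LDL alone, with variation across the three independent experiments. The parallel rise makes increased uptake through scavenger receptor A a plausible mechanism, which receptor blockade or knockdown would test. Under these culture conditions, TRAIL promotes foam cell formation.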